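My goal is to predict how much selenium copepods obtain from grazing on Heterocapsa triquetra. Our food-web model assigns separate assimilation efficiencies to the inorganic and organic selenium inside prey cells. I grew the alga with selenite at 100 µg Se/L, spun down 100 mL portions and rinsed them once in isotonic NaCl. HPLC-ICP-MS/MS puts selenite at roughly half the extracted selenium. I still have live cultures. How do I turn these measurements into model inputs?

Remeasure the prey first, because your selenite fraction probably includes material from outside the cells. Every 10 µL of trapped medium contributes up to 1 ng of selenium, and a pellet may contain only tens to hundreds of nanograms. More saline would dilute that liquid but could leave surface-bound selenite in place. Phosphate removes more of it, probably by competing for binding sites, while largely preserving the organic pool.

1. Chill a solution of 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Add no calcium or magnesium. Prepare a phosphate-free version as a control.
2. Pool your culture and divide it into replicate portions for one, two and three washes in each solution. The recipe has been checked in few organisms, so this comparison matters.
3. Centrifuge at 5,700 × g for 20 minutes at 4 °C. Avoid filters, which can hold back extra selenite.
4. For each wash, resuspend in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C and remove the supernatant.
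5. Plunge the finished pellets into liquid nitrogen at once.
6. Extract them and quantify selenite and organic peaks per cell, checking selenite by standard addition. Base your decision on these extracts, since a final saline rinse can be clean while the cells remain coated.
7. Adopt three phosphate washes if selenite is leveling off and organic peaks are stable. Test another if selenite keeps declining. Should organic peaks decline too, adjust salinity or spin force to limit leakage and cell loss.

Then calculate assimilated selenium as cells eaten × (organic selenium per cell × its efficiency + selenite per cell × its efficiency). Label the selenite input as putative and wash-resistant, because retention time does not establish identity and washing does not establish location. Copepods also swallow surface selenium, so give it a separate term if you need total dietary exposure.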